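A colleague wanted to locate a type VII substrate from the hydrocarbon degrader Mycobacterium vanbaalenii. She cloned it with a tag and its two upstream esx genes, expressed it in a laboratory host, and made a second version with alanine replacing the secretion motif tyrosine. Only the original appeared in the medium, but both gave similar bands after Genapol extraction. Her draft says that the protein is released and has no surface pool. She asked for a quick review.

Blots like these can arise because release into the medium and detergent extractability have different requirements. A motif substitution may block the first and spare the second. Her matching extract bands therefore do not establish that either is background, and the conclusion should wait.

She should make a plasmid lacking both esx genes, with the promoter and the entire tagged substrate gene, including its ribosome-binding site, preserved. She should then run whole cells, medium, extract and extracted pellet beside those of the original strain. A cytoplasmic marker will reveal lysis, and a native surface protein will show whether extraction and general export still work.

The control is sound if the cells contain readily detectable substrate while medium and extract contain none. The protein need not accumulate inside. If the extract band survives, she should test a mutant of the responsible secretion system.

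This advice has a narrow basis, so her own blots must decide. Before claiming surface exposure, she should also immunostain intact bacteria, since extractable protein is not always accessible to antibodies.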